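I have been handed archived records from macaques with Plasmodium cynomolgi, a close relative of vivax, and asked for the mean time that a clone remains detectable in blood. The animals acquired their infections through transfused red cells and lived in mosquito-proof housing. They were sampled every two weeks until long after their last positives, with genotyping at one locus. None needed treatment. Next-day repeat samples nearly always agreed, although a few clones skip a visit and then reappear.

A relapsing species typed at one locus makes me pause. When liver stages can release the same genotype again, a fitted model tends to explain one lengthy infection as several short ones. Duration and time to relapse both come out low, and I would offer the duration only as a probable floor.

But these animals were infected with red cells. Hypnozoites develop from sporozoites, and blood stages cannot seed the liver. With mosquitoes excluded too, there is no source of relapse. A clone that skips a visit was still there and went undetected.

So I will do the ordinary analysis. Each infection starts at its transfusion date. I will give durations a Weibull distribution with mean d, shape k and scale d/Γ(1+1/k), base the detection prior on the next-day pairs, and sample clearance times and parameters by MCMC. Relapse and liver-clearance terms stay out.

Detection is evidently good. Provided the chains converge and k is not very small, I will hand back d with its usual credible interval as a straightforward estimate.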